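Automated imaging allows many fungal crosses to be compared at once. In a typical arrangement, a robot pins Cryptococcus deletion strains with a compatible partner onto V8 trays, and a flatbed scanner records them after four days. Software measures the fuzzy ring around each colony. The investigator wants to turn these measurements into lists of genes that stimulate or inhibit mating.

The scanner measures only the late edges of crowded colonies. A mutant freed from repression may filament by about 8 hours, then form a small ring and land on the wrong list. Retest hits under a microscope as dilute, count-matched spreads on thin V8 agar, at roughly 8, 18 and 44 hours. Earlier onset than wild type, with more filaments per cell in the sparse interior, indicates an inhibitory gene, and the converse supports stimulation. This reversal has narrow support and mixed replication, so check assignments by overexpression.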